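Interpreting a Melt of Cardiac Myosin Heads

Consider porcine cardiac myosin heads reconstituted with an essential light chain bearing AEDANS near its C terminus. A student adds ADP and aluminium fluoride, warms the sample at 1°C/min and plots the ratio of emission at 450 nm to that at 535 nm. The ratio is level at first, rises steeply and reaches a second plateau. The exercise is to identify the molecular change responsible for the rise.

The labelled chain is held noncovalently, so the upper plateau may belong to free light chain. Although blue shifts suggest burial, this subunit can emit bluer after leaving its partner. Measure unheated free and bound chain with 365 nm excitation, then warm the free chain separately. If its ratio is higher and remains steady, the rise most likely reflects release as the regulatory domain melts, which pelleting and calorimetry can test. The direction is sparsely documented and must be measured for each labelling site. Identical reference spectra exclude release as the sole explanation.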